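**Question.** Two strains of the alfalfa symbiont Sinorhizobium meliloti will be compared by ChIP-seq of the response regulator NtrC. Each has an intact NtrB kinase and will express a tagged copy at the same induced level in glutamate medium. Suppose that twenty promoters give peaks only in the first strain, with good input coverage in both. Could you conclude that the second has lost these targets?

**Model answer.** Deleted or unmappable DNA is the natural first thought, but the input coverage excludes it.

The inference also assumes that equally plentiful protein is equally competent. Where a signal must first activate the protein, a difference in signalling can imitate a change in its targets.

In other bacteria, a regulator's phosphorylated fraction can vary about fivefold between strains, hiding sites in either the higher or the lower one. These twenty promoters might thus be wrongly declared lost. Results conflict between labs, and both the effect and its direction need checking for NtrC.

Loss cannot be concluded from matched abundance. Repeat both strains at a low dose and one about fourfold higher, measuring phosphorylation in cold, unboiled extracts on Phos-tag gels. Compare enrichment locus by locus, keeping promoter and non-promoter peaks distinct and disregarding totals. Any promoter passing in both strains at either dose is shared. For the rest, consider the phosphorylation results before seeking promoter changes.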